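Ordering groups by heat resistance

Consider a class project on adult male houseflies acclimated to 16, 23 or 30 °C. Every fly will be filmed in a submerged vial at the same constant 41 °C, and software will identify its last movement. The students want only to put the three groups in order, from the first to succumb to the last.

The automated ranking serves here. Scoring method matters when absolute limits are wanted or assay types are combined, because tracking puts housefly knockdown earlier than an observer does under constant heat but puts the critical thermal maximum higher on ramps. Each assay then needs its own manual comparison.

This project asks only for an order within one constant-heat assay. There, the last-movement offset does not detectably vary with acclimation, so whatever its cause, the order holds. Compare the groups in the usual way, label the times as automated, and report the ranking.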